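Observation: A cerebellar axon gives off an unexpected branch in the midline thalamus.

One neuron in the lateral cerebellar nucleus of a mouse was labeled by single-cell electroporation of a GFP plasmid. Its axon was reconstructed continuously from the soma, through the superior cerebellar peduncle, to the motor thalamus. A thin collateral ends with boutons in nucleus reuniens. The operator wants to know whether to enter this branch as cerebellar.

The branch is continuous with a single plasmid-labeled soma, which settles its origin. Reuniens labeling becomes doubtful after AAV1-Cre is injected into the cerebellar nuclei, because virus may run along the peduncle and infect parabrachial neurons that label their own targets. Here no virus was injected, and the parent cell is identified.

Enter the collateral as cerebellar after the routine review of branch points and section alignment. Record its length and bouton count, and describe it as a finding in one neuron.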